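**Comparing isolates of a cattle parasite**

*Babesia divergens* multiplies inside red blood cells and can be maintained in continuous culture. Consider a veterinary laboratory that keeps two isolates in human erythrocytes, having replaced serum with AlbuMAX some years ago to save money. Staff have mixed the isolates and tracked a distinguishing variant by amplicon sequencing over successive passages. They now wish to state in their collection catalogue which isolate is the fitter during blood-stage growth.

Every passage used the same supplement, so the ranking may belong to that supplement alone. In the related parasite *Plasmodium falciparum*, exchanging AlbuMAX for serum can enlarge a fitness difference severalfold or even reverse which strain wins. The evidence is limited and may not extend to *Babesia*, so the laboratory should check directly.

Divide one batch of base medium, supplementing one part with 0.5% AlbuMAX II and the other with 10% compatible human serum. Passage each isolate alone in each for at least two replication cycles, until growth is steady. Then start replicate 1:1 mixtures in both media together, with matched erythrocytes and handling, and sample at mixing and every passage.

Calibrate the sequencing with known DNA mixtures. For one isolate's fraction p, regress ln[p/(1−p)] on days, using quantifiable points only. The negative slope is its daily disadvantage. Test the time-by-medium interaction, and repeat with another serum pool and erythrocyte donor.

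The catalogue should give a result for each medium. Neither result establishes which isolate is fitter in cattle.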